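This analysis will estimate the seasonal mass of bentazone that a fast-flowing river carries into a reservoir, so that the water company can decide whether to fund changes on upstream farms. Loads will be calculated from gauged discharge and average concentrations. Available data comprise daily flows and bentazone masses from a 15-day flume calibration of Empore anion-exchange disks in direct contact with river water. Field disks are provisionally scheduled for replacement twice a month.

We will first recalibrate with 0.2 µm polyethersulfone membranes over the disks, then deploy that assembly. Unprotected disks can weaken after around seven days in swift water and become difficult to process, jeopardizing both late calibration points and load estimates. Because that lifetime is uncertain, we will inspect spares on site. Bare disks will serve only for screens lasting one to four days.

Covered disks may be halfway to equilibrium by day six, so long deployments could understate loads. Replacement intervals will stay within ln(2)/k, with k fitted from M(t) = M∞(1 − exp(−kt)).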